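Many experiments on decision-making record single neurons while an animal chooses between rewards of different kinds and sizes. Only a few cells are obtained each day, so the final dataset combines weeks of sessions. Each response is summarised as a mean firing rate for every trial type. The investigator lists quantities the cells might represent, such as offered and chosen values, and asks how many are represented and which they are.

Treat these as two separate questions. To identify variables, centre and normalise responses and candidates, add sign-reversed responses, and cluster with spherical k-means at several cluster counts. Confirm clustering against category-free simulations. For each candidate subset, label responses by their nearest signed variable. Score agreement between clusters and labels with adjusted mutual information (AMI), and list the best subset at each size.

The overall maximum tends to give a conservative count. Value variables are correlated, so their clusters lie close together, and changing preferences broaden them across sessions. Real clusters probably merge as a result, while chance correction penalises extra variables. A population encoding four variables may thus peak at about two. This estimate rests on limited evidence and is no general correction factor.

Obtain the count from prior evidence or from regression, admitting variables while each explains at least a further 5% of responses. Then read off the best subset of that size. To gauge undercounting, simulate known variables with realistic correlations, noise and session variability, and count how many are recovered.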